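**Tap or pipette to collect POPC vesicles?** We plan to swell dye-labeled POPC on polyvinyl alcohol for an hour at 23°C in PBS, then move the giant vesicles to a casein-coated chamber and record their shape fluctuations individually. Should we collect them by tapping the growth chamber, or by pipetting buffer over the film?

**Best answer:** People usually ask whether the lipid needs warming, but POPC is already fluid at 23°C.

Your choice depends on the form in which the product grows. A jolt can free objects that are already separate, whereas crowded, attached ones tend to leave together. DOPC forms separate spheres in low salt, but at about 150 mM NaCl it forms packed hemispheres, which tapping releases as clusters. Salt may alter membrane stiffness and bilayer spacing, though that is unproven. I suspect POPC in PBS will do likewise, leaving you with touching membranes whose fluctuations you can't use.

So favor pipetting, and grow the vesicles sparsely. Start with 5 µl of 1 mg/ml lipid over a 22 mm circle, and swell in 1 ml. Gently move 200 µl up and down just above the film, without tapping or sonicating, and transfer with a cut tip. Because this advice comes from DOPC, tap a parallel chamber once, and count single, clustered and defective vesicles from each after transfer.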